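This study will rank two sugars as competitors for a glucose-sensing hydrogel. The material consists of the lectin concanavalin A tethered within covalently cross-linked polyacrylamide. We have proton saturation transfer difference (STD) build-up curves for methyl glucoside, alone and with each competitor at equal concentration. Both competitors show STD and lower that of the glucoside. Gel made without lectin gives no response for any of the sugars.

These signals arise when sugars collect saturation while bound and carry it into solution. A falling response becomes ambiguous when small molecules assemble the network themselves, because additives can join it and create more sites. Here the network is covalent, and binding occurs at a fixed supply of lectin sites. We will therefore analyse ordinary displacement. We will fit each glucoside curve to STD(t) = STDmax[1 − exp(−kt)] and rank the competitors by how far they lower the initial slope, STDmax × k, treating differences within replicate scatter as ties.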